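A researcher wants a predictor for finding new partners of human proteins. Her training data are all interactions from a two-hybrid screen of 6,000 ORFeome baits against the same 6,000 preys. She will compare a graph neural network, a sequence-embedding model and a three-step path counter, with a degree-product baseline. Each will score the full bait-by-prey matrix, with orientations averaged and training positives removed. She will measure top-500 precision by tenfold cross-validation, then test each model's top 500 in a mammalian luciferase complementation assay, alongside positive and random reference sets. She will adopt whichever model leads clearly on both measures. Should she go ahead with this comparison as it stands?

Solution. The aim is to find new partners, so start by checking what can enter each top 500 and be counted as a success. Heavily connected proteins, including sticky two-hybrid preys, will be favoured by all three models. The degree-product baseline shows how much that alone achieves, and the mammalian assay does not share yeast reporter artefacts. Reciprocal hits could leak between folds, but with orientations averaged, each pair is naturally treated as one unit, and removing training positives removes both directions. Held-out precision will also count some real, undetected interactions as errors, which is why the independent assay and its reference sets are useful.

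The remaining issue is the matrix itself. Because the baits and preys are the same proteins, it contains 6,000 entries pairing a protein with itself. Nothing described excludes them. Averaging leaves them unchanged, and removing training positives eliminates only the homodimers already seen. They are a tiny fraction of roughly eighteen million pairs, but enough to fill a top 500 many times over.

The models need not treat these entries equally. A graph or sequence model that compares embeddings sees a perfect match in every self-pair, and can learn that such pairs interact far more often than random ones. The path counter scores them through closed walks, which follow a different logic. One model could therefore lead in cross-validation largely by recovering held-out homodimers.

The luciferase assay would probably endorse that lead. Many proteins really do self-associate, and two tagged copies share a compartment, so these candidates should confirm well above the random reference rate. Both measures could agree on a winner that has found few new partners.

She should go ahead only after excluding self-pairs from every ranking, including the baseline, and from the held-out positives, before choosing candidates for testing. Whether they would actually reverse the result depends on the scoring functions, but I am confident the risk justifies such a cheap change.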